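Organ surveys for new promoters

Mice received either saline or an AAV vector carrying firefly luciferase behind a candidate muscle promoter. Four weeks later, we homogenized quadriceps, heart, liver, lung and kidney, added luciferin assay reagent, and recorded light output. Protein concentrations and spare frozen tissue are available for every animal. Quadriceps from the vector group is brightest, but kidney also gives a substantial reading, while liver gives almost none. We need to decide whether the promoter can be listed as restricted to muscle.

A high kidney reading calls for special suspicion when the reporter is placental alkaline phosphatase. Mouse kidney can contain phosphatase activity of its own that survives an hour at 65 °C and L-homoarginine, and so passes for the reporter. This vector encodes firefly luciferase. Kidney phosphatases do not make light from luciferin, so analyze kidney in the ordinary way, along with the other organs.

1. Confirm that the readings fall within the linear range of a luciferase standard curve. Dilute and reread any that exceed it, since a saturated quadriceps reading would exaggerate the relative contribution of other organs.

2. Convert light output to luciferase amount and divide by the protein in the well. This keeps a concentrated homogenate from looking like a strongly expressing tissue.

3. For each organ, subtract the saline mean from the vector mean and calculate a confidence interval. Count mice as the replicates, because repeated wells say nothing about variation between animals.

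4. Keep kidney in the comparison. If its net value is clearly above zero, report renal expression, and divide by the net quadriceps value to show its relative size. There is no need for phosphatase staining, which has no bearing on this signal.

5. Measure vector genomes by qPCR in the liver and any other silent organ. Genomes without expression support promoter restriction. If genomes are absent, the promoter has not been tested in that tissue.

6. Record the capsid, route and dose with the conclusion, since different delivery conditions can reach other tissues and reveal more sites of expression.

If kidney clearly exceeds its saline control, list the construct as active in both muscle and kidney under these conditions. Discarding that reading would make the promoter look more selective than it is.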